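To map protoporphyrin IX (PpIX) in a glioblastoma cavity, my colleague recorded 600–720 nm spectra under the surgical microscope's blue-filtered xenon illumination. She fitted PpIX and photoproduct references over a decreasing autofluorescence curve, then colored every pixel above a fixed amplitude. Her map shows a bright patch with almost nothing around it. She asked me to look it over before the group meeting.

The empty surroundings may be misleading. Lamp light leaking through the filter can outweigh autofluorescence and make the background rise. Her curve cannot follow that, so weak PpIX is probably underestimated. She should refit with the background b₀ + b₁(λ − 660)/60, **letting the slope take either sign**, while keeping fluorophore amplitudes nonnegative. She should then replace the fixed threshold, showing pixels only where the PpIX amplitude exceeds its own 99.99% confidence half-width. The bias is unmeasured, but adding known PpIX signals to blank spectra and refitting will reveal its size.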